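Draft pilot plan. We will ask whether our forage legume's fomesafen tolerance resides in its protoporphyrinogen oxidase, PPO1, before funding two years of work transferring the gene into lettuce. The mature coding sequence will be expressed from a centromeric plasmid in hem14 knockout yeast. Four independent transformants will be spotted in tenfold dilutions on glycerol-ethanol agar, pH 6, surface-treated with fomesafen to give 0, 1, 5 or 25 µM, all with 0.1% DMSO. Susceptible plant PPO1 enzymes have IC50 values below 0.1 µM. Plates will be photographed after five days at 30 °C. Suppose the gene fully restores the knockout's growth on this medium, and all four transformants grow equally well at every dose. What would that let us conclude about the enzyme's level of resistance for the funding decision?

Growth at 25 µM, against susceptible IC50 values below 0.1 µM, tempts me to claim more than 250-fold resistance. But that compares a dose on a plate with a concentration at an enzyme, so I need to see what connects them.

Could the yeast be growing without PPO1 activity? Glycerol and ethanol require respiration, which requires heme, and the gene is what restores the knockout's growth. I accept that the enzyme works. Four independent transformants make a chance suppressor unlikely, and tenfold dilutions should expose a large growth defect. The centromeric plasmid limits copy number, although it does not rule out enough spare enzyme to mask considerable inhibition.

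Does fomesafen reach the enzyme, though? It is a weak acid with a pKa of roughly 3, so at pH 6 it is almost entirely anionic, which works against passive entry. Yeast also has effective drug efflux pumps, and surface application leaves the local dose uncertain. I cannot say that exposure would be too low, but nothing in the design excludes it. No strain on these plates is known to be inhibited by fomesafen, so a fully susceptible PPO1 could give exactly the same photographs. More transformants would not separate those explanations, and continued growth at higher doses would be just as ambiguous.

I am therefore confident that this result would show a functional PPO1 while establishing no level of resistance, not even a lower bound. I would not fund the lettuce work on it. I would add a known susceptible plant PPO1, such as lettuce's own if confirmed sensitive, in the same vector and strain, at comparable expression and on the same plates. Only if that strain is inhibited while the legume strain grows would I count the pilot as evidence of resistance.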